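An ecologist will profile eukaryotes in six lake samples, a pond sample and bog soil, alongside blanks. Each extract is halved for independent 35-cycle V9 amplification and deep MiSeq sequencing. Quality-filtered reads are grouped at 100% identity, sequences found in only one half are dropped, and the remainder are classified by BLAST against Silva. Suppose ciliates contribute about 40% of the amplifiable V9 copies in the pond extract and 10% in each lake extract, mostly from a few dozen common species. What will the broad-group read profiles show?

Read proportions follow the proportions of amplifiable templates, modified by differences in amplification efficiency. Thirty-five cycles could magnify those differences, but V9 is short, the ciliate signal is spread across a few dozen species, and all extracts receive the same treatment. Bias may shift the percentages somewhat, but it is unlikely to erase a fourfold contrast.

Grouping at 100% identity splits species into sequence variants, which are added together again at the broad-group level. Requiring a sequence to appear in both halves mainly removes sporadic errors and very rare templates. Common ciliates will appear in both with deep sequencing, and Silva should readily place them as ciliates. Their high rRNA gene copy number would matter for estimating cell numbers, but it is already included in the stated template shares.

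The profiles should therefore show ciliates at roughly 40% of pond reads and roughly 10% in each of the six lake samples, with close agreement between halves and the pond clearly standing out as richer in ciliate sequences.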